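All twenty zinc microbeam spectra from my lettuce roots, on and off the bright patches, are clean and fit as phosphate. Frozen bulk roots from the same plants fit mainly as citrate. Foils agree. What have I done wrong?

Possibly nothing. My best bet is that your spots missed the main pool. A microbeam only gives clean spectra where there's enough zinc, so even your off-patch points may be moderately enriched. They could all be phosphate while most of the zinc is spread thinly and bound to organic acids.

To check, place the twenty points on a representative map's intensity histogram, allowing for thickness, and work out what share of the background-subtracted counts comes from pixels in that range. If it's small, both results can be right.

If it's most of the zinc, suspect that the samples changed, since your foils rule out calibration. Thawing, drying or fixing sections breaks membranes, letting soluble zinc meet phosphate and precipitate, while bulk roots that thaw during grinding can gain citrate complexes. Beam damage comes next, especially in wet tissue at room temperature. It can finish within seconds, so clean, repeatable scans don't exclude it.

Before using more beam, average the twenty spectra and overlay them on the bulk, with identical normalization. If they match, the disagreement is in the fitting, so use the same standards and range, and see whether citrate and phosphate are really distinguishable. If the microbeam features are simply flatter, check detector dead time and self-absorption, though both should be worse on the bright patches. Also check that you compared the same tissue, as a few sections near the tip won't represent a whole root system.

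If the spectra really differ, measure a whole section with a broad beam, or sum many spectra from the dimmest tissue. Citrate there points to a missed pool.

If that still gives phosphate, plunge-freeze fresh roots, cut sections about 30 µm thick, and keep them frozen throughout, ideally near 100 K. On an unmapped area, attenuate about tenfold or defocus, and take a series of the fastest scans available, summing first scans from several fresh spots if they're noisy. A drift from citrate toward phosphate means damage, so lower the dose and keep moving. Citrate that holds steady means the new protocol works. Then measure a section prepared the old way at the same low dose, where phosphate from the outset points to preparation.

Meanwhile, rely on the frozen bulk for overall speciation, describing it as zinc bound to organic acids, and report phosphate only for the measured spots.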